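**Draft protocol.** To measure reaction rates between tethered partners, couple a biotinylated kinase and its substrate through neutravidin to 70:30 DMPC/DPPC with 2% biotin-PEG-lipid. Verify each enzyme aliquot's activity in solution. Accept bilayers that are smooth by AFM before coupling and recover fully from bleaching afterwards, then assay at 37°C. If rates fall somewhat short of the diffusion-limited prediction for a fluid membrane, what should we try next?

**Comments.** A dead enzyme stock is most people's first thought, but every aliquot is checked. I would look instead at the acceptance test, which examines structure before assembly is complete, in a mixture only about six degrees past melting. A system so finely balanced may reorganize when another ingredient arrives.

Here, neutravidin binding itself produces submicroscopic domains, probably gel. The surface still looks uniform and recovers fully, yet diffusion drops by around 15%. That could lower encounter rates and send you off redesigning a sound enzyme tether. It may not explain the whole shortfall, but test it first:

1. Scan 3 µm fields at 37°C, incubate with the assay dose of neutravidin for an hour, and rescan.
2. Warm and recool the sample. Gel domains should vanish and return, which would help distinguish them from protein clumps.
3. Measure diffusion and mobile fraction on 70, 80, 90 and 100% DMPC, holding support, anchors, loading and temperature constant. Complete recovery that is slower than on pure DMPC points to obstacles.
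4. Repeat the kinase assay on a composition well within the range where diffusion has stopped rising.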